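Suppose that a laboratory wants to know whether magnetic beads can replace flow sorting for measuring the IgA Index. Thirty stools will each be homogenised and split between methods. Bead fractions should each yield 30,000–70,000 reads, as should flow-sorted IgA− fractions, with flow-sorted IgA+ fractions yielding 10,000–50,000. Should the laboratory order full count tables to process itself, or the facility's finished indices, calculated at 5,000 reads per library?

Variation between donors is the obvious worry, but splitting every stool takes care of it. Less obviously, the methods differ in how evenly they sample the two halves of a ratio. When a procedure changes a secondary property to which a score is sensitive, it appears to change the primary one. Thus heat-set legume gels can seem to have weaker protein networks than pressure-set gels, probably because heating enlarges trapped bubbles.

Here the sorting method changes the read balance. Flow sorting might appear to miss rare coated taxa that were really lost from shallow libraries, though this explanation and its direction remain unconfirmed. Two equivalent methods could be declared incompatible.

Order the full tables. Unequal starting depths can affect the IgA Index even at a common rarefied depth, and finished indices conceal those depths. Record log2(IgA+ reads / IgA− reads) for every pair before rarefying, test its effect, and include it with method and donor in each taxon's model. Report the method effect both ways, and distrust disagreements that vanish at similar imbalance.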